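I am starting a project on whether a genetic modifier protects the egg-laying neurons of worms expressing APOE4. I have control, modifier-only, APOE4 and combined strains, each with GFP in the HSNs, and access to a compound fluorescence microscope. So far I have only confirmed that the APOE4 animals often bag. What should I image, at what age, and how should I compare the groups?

Build the comparison around the path of the proximal axon, the roughly 11 µm between soma and vulval muscles. Looking only for dying cells overlooks continuous but distorted axons. Soma size and brightness are also unsafe, since a modifier such as ptl-1 deletion changes both without increasing bagging.

1. Put every imaging group on FUdR from mid-to-late L4. This prevents internal larvae from distorting the neuron and saves you from excluding the sickest animals. Keep unsterilized siblings.

2. Image 80–100 animals per genotype on adult day 3, and code the files.

3. Learn both normal forms from controls. A little over half have a thicker anterior segment followed by a right-angle ventral turn. The others have one thin ventral segment.

4. Mark an axon abnormal if it has an extra turn near 90°, an atypical stretch near 45°, an anterior hook, or any combination.

5. Calculate abnormal axons divided by scored axons, and compare genotypes by chi-squared test. Trace path length as support, since affected axons tend to be longer.

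6. Score blebbing, beading and missing processes or cells separately, still blind. These can track dysfunction by day 3, but do not appear consistently. APOE4 and ptl-1 deletion each dim GFP, so look for apparently missing somas with differential interference contrast optics.

7. Count bagging in the siblings. A useful readout ranks genotypes much as bagging does, with the modifier-only strain near control.

8. Image L4 and day 1 animals, and measure soma distance from the vulva and nerve cord. Expect mostly normal early paths and normal positions. Defects already present at L4, or displaced somas, would suggest a developmental cause.

If the shapes emerge in adults, report age-related axon dysmorphia, which does not establish cell death. The approach rests on one laboratory's qualitative scoring and links shape to function only across populations, so do not skip step 7.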